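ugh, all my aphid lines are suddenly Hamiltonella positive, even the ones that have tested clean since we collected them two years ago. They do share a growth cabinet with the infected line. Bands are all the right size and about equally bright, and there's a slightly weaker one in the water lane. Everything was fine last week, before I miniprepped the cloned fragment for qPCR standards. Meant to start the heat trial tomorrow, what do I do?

This is almost certainly plasmid contamination from the miniprep, and your aphids are very likely fine. Spread in the cabinet wouldn't put a band in the water, and Hamiltonella doesn't sweep through clean lines in a week. I'd start the heat trial tomorrow, first freezing about five aphids per line so you can confirm their starting status.

1. Set aside all opened water, primers, master mix and extraction reagents, plus any extracts made or opened since the miniprep. Replacing them is quicker than finding the culprit.
2. Wipe benches, racks and pipette exteriors with fresh 10% household bleach, leave for ten minutes and rinse. Ethanol won't destroy DNA.
3. Run three or four water controls today with fresh reagents, filter tips and borrowed pipettes, in a room the plasmid hasn't been in. If they still give bands, suspect the primer stocks and reorder.
4. Once the waters are clean, extract fresh aphids from each line alongside an extraction blank. Handle the infected line last as your positive control, and include an aphid or Buchnera PCR to show that negative extracts amplify.

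If you have primers for a Hamiltonella gene outside the cloned fragment, use those first, even on the suspect extracts. They can't amplify the plasmid, so you could have your answer today. They're also the best fallback if the contamination lingers.

Should a line remain positive at that second gene with clean blanks, an infected aphid may have wandered in. Drop that line from the analysis and restart it from single females, testing each after she has reproduced.

From now on, store and dilute the standards away from extraction and PCR setup, with their own pipettes, and add them last. A miniprep holds around ten billion copies per microlitre, so an invisible aerosol is plenty.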